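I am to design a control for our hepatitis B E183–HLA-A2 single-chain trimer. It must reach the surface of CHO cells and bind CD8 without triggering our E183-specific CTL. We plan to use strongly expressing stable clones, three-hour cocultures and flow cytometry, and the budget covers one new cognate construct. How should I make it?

Keeping everything else intact means making a tiny change and then treating it as a total loss. But tiny changes often just weaken a molecule, and large amounts of a weak molecule can still cross a response threshold. I am reminded of fluorescent reporters with one supposedly indispensable splice-site base altered. Many cells stay bright enough to count, probably because good neighbouring sequence and plentiful plasmid rescue enough splicing.

My clones would provide the abundance and the CTL the low threshold. A merely weakened trimer would raise my baseline and make some activation seem independent of recognition.

Reasoning won't tell me which residue is sufficient, so I need what is known of this system. The famous choice, K66A, leaves E183-specific CTL responding, as do several other helix substitutions. It can also depress surface expression with another peptide, tether notwithstanding. V152E abolishes the E183 response and that of an unrelated Gag-specific TCR, so I will change valine 152 of the mature heavy chain to glutamate. As the evidence is narrow, I will first transfect transiently and require untransfected levels of CD107a, IFN-γ and TNF. Then I will repeat that test on bright stable clones whose HLA-A2 staining matches wild type.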